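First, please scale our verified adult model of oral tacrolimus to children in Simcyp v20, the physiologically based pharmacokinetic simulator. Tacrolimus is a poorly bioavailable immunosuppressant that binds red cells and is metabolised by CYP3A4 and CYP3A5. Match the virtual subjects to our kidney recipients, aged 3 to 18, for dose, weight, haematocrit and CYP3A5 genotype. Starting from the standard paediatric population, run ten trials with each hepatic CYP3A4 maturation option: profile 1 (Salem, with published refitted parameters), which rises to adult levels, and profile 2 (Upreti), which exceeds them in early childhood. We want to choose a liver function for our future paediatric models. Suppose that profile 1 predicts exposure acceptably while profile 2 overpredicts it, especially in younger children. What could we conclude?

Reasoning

Before choosing a profile, I want to check the direction of the difference. Profile 2 gives young children more hepatic CYP3A4 than profile 1. More enzyme means greater intrinsic clearance, more first-pass loss and faster elimination. In a well-stirred liver, oral exposure equals dose times the fractions absorbed and escaping the gut, divided by the product of unbound fraction in blood and intrinsic clearance. With everything else fixed, profile 2 must therefore give lower exposure. Here it gives higher exposure, especially at the ages where its extra enzyme should matter most.

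Could intestinal metabolism explain that? Tacrolimus undergoes substantial gut extraction, so a wrong intestinal maturation function could bias predictions and make the wrong liver function fit. But a gut setting shared by both runs multiplies both exposures by the same factor. It cannot reverse their order unless it also changed between runs.

Red-cell binding and CYP3A5 fail as explanations for similar reasons. Haematocrit changes whole-blood concentrations, but it is matched in both simulations. CYP3A5 expression reduces the share of clearance due to CYP3A4, narrowing the gap without changing its sign. Random sampling could flip a tiny difference, but is unlikely to produce a consistent age-related reversal across ten trials.

That leaves the runs differing from their description. The profiles may be swapped, the refitted parameters entered incorrectly, or another setting, such as intestinal maturation, changed along with the liver option. Alternatively, the output may be clearance or an inverted prediction ratio mistaken for exposure. I cannot tell which from these results.

I would choose neither function on this evidence. I am very sure that the stated hepatic difference alone cannot produce this pattern, so adopting profile 1 risks carrying a configuration or reporting error into future models. Plot the hepatic and intestinal CYP3A4 actually generated against age in both runs, then rerun identical subjects with only the hepatic curve changed, confirming that more enzyme lowers exposure before comparing either with the patients.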